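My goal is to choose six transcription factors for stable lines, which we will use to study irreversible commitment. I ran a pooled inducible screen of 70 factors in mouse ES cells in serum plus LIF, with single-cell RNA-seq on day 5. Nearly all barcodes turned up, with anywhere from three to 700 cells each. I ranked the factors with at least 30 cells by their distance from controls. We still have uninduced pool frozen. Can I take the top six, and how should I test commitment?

Hold off on choosing, because your 30-cell filter may have removed the best candidates. Powerful factors transform expression in 12–24 hours, and their cells then proliferate less and die more. By day 5, the ranking favors factors mild enough to let their cells persist. Detecting a barcode does not mean you could test it.

Thaw the pool, save a sample for baseline barcode counts, and profile about 24 hours after induction. Recompute distances from controls in about 50 principal components, leaving out the screened genes. Standardize against the control distances and use Mann–Whitney tests at adjusted P < 0.01. Choose mainly from early hits that lower pluripotency genes and raise lineage genes, using day 5 to add slower candidates.

Retest dwindling factors alone, measuring markers, growth and death. Their disappearance need not mean reversion, though evidence on this is limited.

Then test commitment directly, since an early profile shows only an incipient program. Induce each candidate for one or three days, withdraw the inducer, and profile on day 7 beside uninduced cells. Build lines for those whose changes last.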